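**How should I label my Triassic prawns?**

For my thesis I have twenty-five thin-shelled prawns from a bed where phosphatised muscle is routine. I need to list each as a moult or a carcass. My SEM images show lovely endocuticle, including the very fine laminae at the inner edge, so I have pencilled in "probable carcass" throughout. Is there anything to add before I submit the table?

**Best answer:** Change those to "indeterminate" for now. You're using a lobster rule, and prawn moults can show exactly the lamination you describe.

Get the slabs out and look for muscle. If it's there, write "carcass". Since your bed routinely preserves it, a well-exposed body confirmed empty is a moult. Confirm by comparing ultraviolet-excited spectra with local muscle and cuticle. Losing just the carapace adds confidence, provided burial was quiet and quick.

Evidence on how often lamination misleads is sparse, so revisit your images once the specimens are sorted.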